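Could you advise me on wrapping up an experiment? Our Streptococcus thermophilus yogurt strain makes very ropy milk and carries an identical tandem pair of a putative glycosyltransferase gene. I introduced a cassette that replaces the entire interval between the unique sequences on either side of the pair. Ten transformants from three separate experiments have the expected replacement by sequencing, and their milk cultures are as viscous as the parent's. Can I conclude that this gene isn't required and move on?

Yes, that conclusion is reasonable. Unchanged transformants become misleading when a cassette can enter either of two identical copies. Nearly all recovered clones may then carry it in the same one, leaving the copy behind the trait untouched. Your replacement removes both copies together, and sequencing has confirmed it, so neither remains at that locus to sustain ropiness.

I would finish in the usual way.

1. Keep one verified clone from each experiment so that your comparison uses independent mutants.
2. Ferment the same batch of milk with these clones and the parent on several days, matching inoculum and temperature.
3. Measure viscosity at the same final pH and with the same handling, since acidity and stirring both affect texture.
4. Report the difference from the parent with a confidence interval, showing how large an effect you could have missed.

If that interval excludes a meaningful loss of viscosity, state that the gene pair is unnecessary for ropiness under your fermentation conditions. You can then turn to your next candidate.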